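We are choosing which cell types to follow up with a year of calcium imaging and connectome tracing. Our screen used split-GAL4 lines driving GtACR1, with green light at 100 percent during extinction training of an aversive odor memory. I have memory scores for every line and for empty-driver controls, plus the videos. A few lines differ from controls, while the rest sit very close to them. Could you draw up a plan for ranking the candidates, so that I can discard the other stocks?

Keep the stocks until you have tested them in dimmer light. Your screen identifies candidates at full power, but it cannot eliminate the rest. A silencing phenotype can be present at a low dose and absent at the highest, however precisely you measure there. You could therefore spend the year studying a circuit with important members left out.

1. Retest each line you might discard at 1, 5, 20 and 100 percent. This step matters most. Include the current hits so that the ranking is fair, and do not assume that one driver's best dose suits another.
2. Run empty-driver controls at every dose, and restrict illumination to extinction training. Light alone can change behavior, so your existing controls cannot serve for dimmer conditions.
3. Vary only intensity. Record irradiance at the flies, pulse frequency, duty cycle and duration. Mean irradiance equals peak irradiance times duty cycle. Measure each chamber, since different diffusers make percentage settings incomparable.
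4. Calculate each effect as the line's mean score minus the control mean at the same dose, with a confidence interval. Correct across lines and doses, and test the genotype-by-dose interaction. Significance at just one dose does not show that doses differ.
5. Inspect the videos for impaired walking, which can invalidate a choice score.
6. Extend the range where possible if an effect appears only at one end. Replicate effective doses in fresh flies, ideally recording neural activity at both effective and ineffective doses.
7. Rank lines by their effects in the replication, showing all doses alongside. A line that works reproducibly only in dim light belongs on the shortlist. Call a cell type unnecessary only if effects are negligible throughout and inhibition is verified. List any you cannot retest as unresolved.

Bright light can yield real phenotypes, so your hits may well hold. There is too little evidence to predict how many other lines will join them, and the retest is how you will find out.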